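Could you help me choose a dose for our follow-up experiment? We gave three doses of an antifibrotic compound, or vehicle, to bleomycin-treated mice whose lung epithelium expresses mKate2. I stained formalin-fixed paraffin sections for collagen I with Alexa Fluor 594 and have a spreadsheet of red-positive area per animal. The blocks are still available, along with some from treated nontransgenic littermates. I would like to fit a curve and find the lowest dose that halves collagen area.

Hold off on fitting, because those areas probably include epithelium. mKate2 can keep fluorescing after embedding and dewaxing, and it shares your dye's channel. A dose that preserves epithelium could therefore look ineffective.

1. Dewax reporter and treatment-matched littermate sections, mount with DAPI alone, and compare them at equal exposure. Evidence for survival is only qualitative, so this check matters.
2. If the reporter shows, stain fresh sections using Alexa Fluor 647. Raising the threshold cannot separate equally bright signals.
3. Confirm that reporter-only tissue scores nearly zero there, then remeasure and fit your curve.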